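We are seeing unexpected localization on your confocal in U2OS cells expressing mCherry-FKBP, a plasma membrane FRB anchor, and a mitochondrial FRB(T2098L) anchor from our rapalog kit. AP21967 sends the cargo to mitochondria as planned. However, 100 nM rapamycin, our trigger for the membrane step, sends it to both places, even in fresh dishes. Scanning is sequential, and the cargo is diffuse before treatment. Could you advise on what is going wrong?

Your constructs are behaving as expected, because rapamycin binds both wild-type FRB and FRB(T2098L). The mutation lets FRB accept AP21967 but does not stop it accepting rapamycin. AP21967 therefore selects the mitochondrial anchor, while rapamycin recruits your cargo to both. Your imaging is not the cause.

To confirm this, add 100 nM rapamycin to cells expressing only the cargo and mitochondrial anchor. You should see mitochondrial recruitment. Lowering the dose or changing the order is unlikely to give clean targeting, and these complexes wash out very poorly.

The best fix is to move one step to an independent dimerizer. For separate dishes, keep AP21967 for mitochondria, add ABI to the cargo, and replace the membrane FRB with PYR(Mandi), triggered by about 1 µM mandipropamid. For mitochondria followed by membrane in the same cell, make the first step reversible. Use an mCherry-FKBP-ABI cargo and a mitochondrial PYL anchor, recruit with about 100 µM abscisic acid, wash several times, then add rapamycin to reach your existing membrane FRB. Remove the mitochondrial FRB(T2098L), and test each ligand alone first.

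If you only need each destination in separate dishes, simply transfect one anchor per dish, with no cloning. Expressing much more membrane than mitochondrial anchor can also bias the rapamycin response, but some mitochondrial signal will remain.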